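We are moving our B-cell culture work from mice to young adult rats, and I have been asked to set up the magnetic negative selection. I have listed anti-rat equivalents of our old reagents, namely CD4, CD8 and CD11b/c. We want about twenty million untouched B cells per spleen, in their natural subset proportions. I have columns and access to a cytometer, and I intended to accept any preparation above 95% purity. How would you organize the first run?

The most important change is to leave out anti-CD4. Mouse marginal zone (MZ) B cells lack CD4, but most rat MZ B cells have it on their surface, nearly half at roughly the level of CD4 T cells. They are also plentiful, because the rat marginal zone is broad. Your column could retain half or more of them, giving you follicular cells plus an MZ remnant skewed toward low CD4. That preparation could easily pass your purity threshold.

I would run it in this order.

1. Build the cocktail around anti-CD3 or anti-TCRαβ for T cells and anti-CD11b/c for myeloid cells.
2. Prepare a monitoring stain that identifies MZ cells as CD45RA-positive and HIS57-bright, or as IgM-high and IgD-low. Keep CD4 out of its dump channel. Do not rely on high CD1d, which macrophages and dendritic cells share.
3. Stain whole splenocytes with each cocktail antibody in turn. Inspect the MZ and follicular gates separately, and reject any antibody that labels cells you want.
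4. Count and stain a sample of the input, run the column, and then count and stain the flow-through. If too many non-B cells remain, sort on a positive B-cell marker, accepting that this labels the cells.
5. For each subset, multiply total live cells by its frequency among live cells to get an absolute count. Recovery is the output count divided by the input count. If MZ recovery falls well below follicular recovery, the separation is selective and needs revising.

The loss with anti-CD4 is an expectation based on staining and has not been measured directly. You can check it by splitting one suspension and adding anti-CD4 to only one portion. If you doubt the staining itself, try both OX-35 and OX-38 with both MZ definitions, after excluding CD11b/c-positive and OX-62-positive cells.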